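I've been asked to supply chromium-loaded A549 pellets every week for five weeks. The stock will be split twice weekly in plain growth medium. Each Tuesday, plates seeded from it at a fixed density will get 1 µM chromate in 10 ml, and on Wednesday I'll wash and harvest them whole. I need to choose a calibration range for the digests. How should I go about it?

The easy course is to let an initial measurement guide weeks of work. That gives me pause, because early effects can ebb under continued treatment. Candida yeast knocked back by fluconazole and cyclosporin A can be growing again by day three. And A549 cells passaged in chromate can end up with about a third of their first-day chromium, cause unknown, which would leave my standards too high.

But that requires cells that stay in chromate. My stock never meets it, and no treated plate is carried forward. Week five's sample is as much a first exposure as week one's.

So I'll do the ordinary thing: measure a 24 h pilot digest, place standards around it, and use that range for all five batches.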